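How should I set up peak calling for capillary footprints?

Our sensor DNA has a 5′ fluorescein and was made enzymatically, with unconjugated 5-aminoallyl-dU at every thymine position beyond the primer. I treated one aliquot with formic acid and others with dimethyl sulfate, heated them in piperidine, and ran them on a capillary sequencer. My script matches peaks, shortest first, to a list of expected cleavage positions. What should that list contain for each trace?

List A, G and aminoallyl-dU for the formic acid trace, and G and aminoallyl-dU for the dimethyl sulfate traces. Unlike thymine, this residue breaks under both treatments, whichever instrument separates the products. Cleavage at position n gives a labelled fragment of n−1 nucleotides. With a conventional list, your script would hand each aminoallyl-dU peak to the next purine or guanine, and the errors would accumulate along the trace. Don't filter these peaks by height, because the evidence is sparse and their strength is not established. You can verify them against a copy made with dTTP.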